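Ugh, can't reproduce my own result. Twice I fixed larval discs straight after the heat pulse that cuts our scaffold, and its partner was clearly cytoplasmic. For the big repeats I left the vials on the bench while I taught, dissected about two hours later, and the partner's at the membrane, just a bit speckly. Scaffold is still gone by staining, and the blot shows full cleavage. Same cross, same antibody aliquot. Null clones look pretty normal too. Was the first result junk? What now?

Probably not. My best bet is that the partner falls off when the scaffold is cut, then returns during those two hours, perhaps through another anchor. Prickle can return within an hour of Dishevelled cleavage in pupal wings, even at 18°C, though your discs will need their own timing. Recovery would also explain the null clones, which have had days to compensate. The speckles may be partner reassembling at different sites, so being back at the membrane needn't mean it's working.

The main alternative is that heat alone briefly displaces the partner, which would fit all the same observations. Less likely, a scaffold fragment that your antibody misses could still recruit it, although that wouldn't explain the nulls.

Run one time course, fixing before the pulse and at 0, 15, 30, 60 and 120 minutes afterwards. Include identically heated larvae with no protease or an uncleavable scaffold. Stagger the pulses so each dissection takes under ten minutes, hold recovery at 25°C, and stain everything together for partner, scaffold and a junction marker. Score speckling and any normal asymmetry separately from membrane association.

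If only the cleaved discs lose the partner and then regain it, you have a real acute requirement followed by recovery. Repeat the cleavage while knocking down candidate anchors to find what brings it back. If the controls lose it too, use a milder pulse or induce without heat. If nobody loses it at time zero, compare pulse temperature and fixation with your first runs.

Keep the big repeats, as they're your two-hour time point.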